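A generous DNA yield from freshly harvested Eimeria parasites looks like a promise of good genome coverage. In fact, almost none of the reads may be theirs, probably because DNA from the host and its gut bacteria persists through cleaning.

An RNA-unfolding assay can deceive similarly. Structures made from one strand and from several end up as an identical trapped product, so a strong product band can appear although the one-strand structure never opens. Neither total reveals who supplied it.

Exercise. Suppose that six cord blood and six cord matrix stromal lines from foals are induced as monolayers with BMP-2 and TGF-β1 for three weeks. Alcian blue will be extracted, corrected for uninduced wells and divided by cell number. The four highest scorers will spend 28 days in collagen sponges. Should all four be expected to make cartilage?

Solution. The score assigns everything recovered to one origin. Such bookkeeping errs upward, and most severely where the intended origin supplies least. Extracted dye is like the DNA yield or product band, matrix is like the parasite or one-strand structure, and stained cells provide the remainder. Dividing by cell number doesn't separate them, and subtraction misses cellular staining caused by induction. Some winners, particularly from cord matrix, may therefore make little cartilage.

Weak lines can be as blue as strong ones, with the dye inside their cells. As with reading each RNA band separately, the answer is to distinguish the contributors before quantifying. Before extraction, take coded brightfield and phase-contrast images at 10× and 20×. Disregard blue confined to cell outlines, and set aside clumps with no matrix at their edges. Choose among lines with reproducibly more extracellular blue than their controls, whichever tissue they came from.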